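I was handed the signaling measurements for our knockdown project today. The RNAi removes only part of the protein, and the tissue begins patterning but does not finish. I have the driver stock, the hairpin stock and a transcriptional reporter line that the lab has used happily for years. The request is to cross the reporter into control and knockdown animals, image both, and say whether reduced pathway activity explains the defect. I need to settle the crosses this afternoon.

Those years of use tell me that healthy animals tolerate the reporter. My knockdown tissue is already struggling, and a small additional disturbance could stop it from patterning at all. If every animal carries the reporter, I will assign that combined effect to the RNAi.

So I need the driver by itself, with the reporter, with the hairpin, and with both. I will use siblings where I can, keep them in one incubator, and look up what regulatory DNA the reporter contains and where it sits.

I will score the onset and extent of patterning by anatomy and an independent antibody. Then I will subtract the matching control from each knockdown. Unequal effects would mark the reporter chromosome as a modifier. I have no good estimate of how likely that is, so I have to check.

My description of the defect and my main signaling measurement, an endogenous pathway stain, will both come from reporter-free animals. A second hairpin and a rescue will test specificity. If the two knockdown groups match while still short of maximal severity, I can use the reporter images too.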